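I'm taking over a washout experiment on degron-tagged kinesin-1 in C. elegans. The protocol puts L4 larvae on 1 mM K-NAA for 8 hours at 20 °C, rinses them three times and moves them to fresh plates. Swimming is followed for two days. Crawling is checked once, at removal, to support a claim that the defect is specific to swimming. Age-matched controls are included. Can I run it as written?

The claim of specificity rests on one early negative result from an indirect readout. Different functions survive the loss of a protein for different lengths of time, possibly on cargo already in place. Since protein stays low after treatment, a slow responder can look exempt just because I stopped watching.

I mustn't borrow the adult order, where crawling goes first. In L4s, swimming is affected at about 6 hours and crawling at about 10. Eight hours falls between them, so I'd probably get exactly the selective defect we hope for, with crawling liable to decline afterwards. The larvae will also mature during washout, so I can't be sure of that outcome.

It isn't ready, because depletion won't end when I rinse. I'll map both onsets in our L4s, sampling from about 1 to 24 hours with staggered starts and stage-matched controls. Then I'll score both gaits and measure kinesin-1 at removal and 24 and 48 hours later. I'll call crawling unaffected by this pulse only if it matches controls throughout, and otherwise record it as delayed in onset.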